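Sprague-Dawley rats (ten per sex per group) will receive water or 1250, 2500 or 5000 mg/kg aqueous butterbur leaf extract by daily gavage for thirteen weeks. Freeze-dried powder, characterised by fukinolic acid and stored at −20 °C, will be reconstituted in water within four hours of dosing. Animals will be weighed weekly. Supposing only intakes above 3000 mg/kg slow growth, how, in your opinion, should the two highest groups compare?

Gavage studies work most simply with a stable, soluble compound, because they assume that each syringe delivers the nominal dose. Your extract is a mixture, and at a typical 10 mL/kg the top dose requires 500 mg/mL, which may be viscous or leave sediment. However, the material was extracted in water, and delivery would have to fall 40% short to bring that group down to 3000 mg/kg. That is unlikely with a well-mixed preparation. The middle group would need a sustained overdose of more than 20% to cross the threshold.

The method also assumes stability, and polyphenols such as fukinolic acid can oxidise in water. Frozen dry storage and use within four hours make a loss approaching 40% improbable, though.

On your supposition, the 5000 mg/kg group should gain weight more slowly and finish lighter than the 2500 mg/kg group, which should track the water controls. Compare within each sex and adjust dose volumes to the weekly weights. The gap should develop over the thirteen weeks, although the threshold alone cannot tell you how large it will be.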